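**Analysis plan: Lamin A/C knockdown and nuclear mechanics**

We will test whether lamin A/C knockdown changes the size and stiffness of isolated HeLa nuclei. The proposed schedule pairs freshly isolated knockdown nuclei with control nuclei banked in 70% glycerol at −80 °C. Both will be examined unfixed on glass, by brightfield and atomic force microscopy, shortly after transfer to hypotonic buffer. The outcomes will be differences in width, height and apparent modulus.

Only the controls pass through the freezer in this schedule. Such storage leaves HeLa nuclei roughly 25% narrower and a third shorter soon after dilution, so a knockdown with no effect could appear to enlarge them.

We will therefore amend the schedule so that every comparison shares a storage history, buffer and timing. The primary analysis will use fresh nuclei in both arms, since equal shrinkage of knockdown and control nuclei cannot be taken for granted.

Moduli will initially be fitted with an adhesive contact model, using each nucleus's optical width and probe-measured height. We will check that independent preparations within an arm agree in size and modulus.

Banked controls will not be rescaled. Apparent modulus varies roughly as the inverse square of radius across cell lines, but that trend mixes cell line differences with the role of size in the calculation. Whether storage itself shifts absolute stiffness remains an open question.

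We will attribute a difference to knockdown only when it appears between arms with matched handling.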